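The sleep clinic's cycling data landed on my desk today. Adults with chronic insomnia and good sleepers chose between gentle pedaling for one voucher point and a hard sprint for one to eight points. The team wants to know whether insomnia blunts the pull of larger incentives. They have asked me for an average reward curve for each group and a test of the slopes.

A shallow average curve could mean that everyone responds weakly, or that some people sprint regardless of the offer. With a share p always sprinting and the rest sprinting at rate f, the average is p + (1 − p)f. If p were 0.3, the slope would shrink by 30%. Patients could look keener at one point while a shortfall at eight disappeared. I cannot trust normal random effects to fix that.

In psychiatric grip tasks, always-hard choosers can be around three times as frequent among patients, although labs disagree. Only counting will tell me about insomnia.

So I will draw individual curves first, tally constant sprinters and constant gentle pedalers separately by group, and apply Fisher's exact test. After declaring a primary analysis, I will fit identical mixed logistic models with and without them, using group, points, their interaction, age, sex, and rider intercepts and slopes.

The team will get both sets of contrasts and intervals, at every offer and for highest minus lowest. Because exclusion selects on the outcome, conflicting fits call for two statements: how many riders never varied, and how the others differed.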